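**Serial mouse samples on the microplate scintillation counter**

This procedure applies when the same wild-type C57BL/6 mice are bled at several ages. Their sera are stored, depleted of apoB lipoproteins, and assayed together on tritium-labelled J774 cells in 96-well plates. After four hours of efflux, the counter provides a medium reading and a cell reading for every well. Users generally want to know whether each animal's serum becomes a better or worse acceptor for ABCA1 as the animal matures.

Only about a tenth of the efflux from cAMP-treated J774 cells to this kind of serum is likely to depend on ABCA1. Budget for 1 percentage point, with a range of 0-2, out of 10-12%. A plot of total efflux against age therefore mostly follows other pathways, whatever your experience with human samples suggests.

1. Add 0.4 volumes of 20% PEG 8000 to each serum, spin, and dilute the supernatant to 2.8%. This gives every bleed the same 2% serum equivalent.
2. Give half the wells 0.3 mM cpt-cAMP for 16-18 hours and leave half untreated. This is the essential step, because the untreated wells reveal the large background.
3. Put each bleed on at least three wells of each kind for four hours. Keep an animal's bleeds on one plate so that plate differences cannot mimic ageing.
4. Include serum-free and lipid-free apoA-I wells in both halves. The former supply blanks. The latter should respond severalfold to cAMP, confirming induction even when serum barely responds.
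5. Convert readings to 100 × medium / (medium + cells), then deduct the appropriate blank, since cAMP may also alter release without serum.
6. Subtract the untreated mean from the treated mean. Record this ABCA1 proxy in percentage points beside both totals. Retain values below zero, because discarding them inflates averages.
7. Attach a standard error of sqrt(s1²/n1 + s2²/n2), where s is each condition's standard deviation and n its well count. Triplicates scattering by 0.5 points give about 0.4, approaching half the likely signal.
8. Analyse changes within each mouse, with animals as replicates. Choose well and animal numbers from a pilot, since an age effect could be under one point.

The planning range has a narrow evidence base, so replace it with your pilot values. Do not extend it to other cells, other incubation times, or mice with substantially altered HDL.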